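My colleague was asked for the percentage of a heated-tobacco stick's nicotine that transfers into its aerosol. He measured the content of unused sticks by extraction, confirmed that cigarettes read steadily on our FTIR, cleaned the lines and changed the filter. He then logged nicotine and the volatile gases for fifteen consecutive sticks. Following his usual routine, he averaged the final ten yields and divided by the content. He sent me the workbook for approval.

I would return this for recalculation, because the five omitted sticks probably include the most trustworthy ones. Heated-tobacco aerosol can coat the lines and filter with a growing film that takes up nicotine and lets it go slowly. Later sticks then read low, however well they agree, and the transfer percentage falls in proportion. The cigarette check can pass while this is happening.

He should plot two things against stick number: yield, and the time from the acetaldehyde peak to the nicotine peak. The usable series begins at stick one and ends before that interval lengthens or the yield drops. It may contain only three or four sticks. Their mean yield, integrated with the tails included, is what he should divide by the extracted content.

For an uncertainty, he should repeat short runs, each with cleaned lines and a new filter, and quote the spread between runs and his cutoff.

This behaviour is documented only narrowly, so I would also ask for air-only puffs to look for carryover, and a pad-and-chromatography yield for comparison.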